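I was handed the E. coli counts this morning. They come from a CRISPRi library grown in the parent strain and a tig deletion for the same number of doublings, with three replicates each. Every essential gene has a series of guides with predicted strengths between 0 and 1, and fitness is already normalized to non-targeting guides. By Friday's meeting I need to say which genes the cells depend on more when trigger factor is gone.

My first thought is area between the fitness curves. But what if the parent already barely tolerates knockdown? Both curves would bottom out early, leaving only the weakest guides to separate them. Averaging would bury that gap.

So I will fit sigmoids without pinning their intercepts, then calculate f_deletion(0) − f_parent(0) for every gene, alongside the mean gap across strengths. I will bootstrap both, including replicate variation, and keep a gene if either 95% interval excludes zero. Negative means greater dependence. Intercept hits need several agreeing weak guides, but no minimum area.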